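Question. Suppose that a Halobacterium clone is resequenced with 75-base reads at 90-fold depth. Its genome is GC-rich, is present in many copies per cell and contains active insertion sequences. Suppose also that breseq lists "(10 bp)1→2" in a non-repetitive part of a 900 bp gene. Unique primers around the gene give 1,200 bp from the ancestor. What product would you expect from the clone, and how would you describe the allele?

Model answer. The call is an interpretation of reads much shorter than the mobile DNA in this genome. Where an added segment is both too long to span and present at other loci, its internal reads give no sign of their new location, and a summary may retain only the alteration at its borders.

Many insertion sequences leave such an alteration by duplicating their target, about 8–11 bp in Halobacterium. breseq can report this without the element, probably because of that ambiguity. The literal prediction of 1,210 bp could therefore understate the added DNA about a hundredfold.

The allele should be described as a probable element insertion, with an expected product of roughly 1.7–3.2 kb. A 1,300 bp element, for example, would give 1,200 + 1,300 + 10 = 2,510 bp, and an interrupted gene of 2,210 bp. Genuine tandem duplications do occur, so I would amplify clone and ancestor together, with extension sufficient for several kilobases. Nearly identical bands would support a simple ten-base frameshift. A much larger band should be sequenced from both ends, and the element drawn between the two target copies.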